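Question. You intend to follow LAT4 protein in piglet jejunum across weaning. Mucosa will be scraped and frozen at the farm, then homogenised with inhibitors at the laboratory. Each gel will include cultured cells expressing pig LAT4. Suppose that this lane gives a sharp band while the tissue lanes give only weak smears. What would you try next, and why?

Model answer. A failed antibody is the usual suspect, but the sharp control band shows that pig LAT4 can be detected. More telling is that the target is collected with a biological fluid and protected only later. Enzymes can use that interval, and their damage is irreversible. RNA on nasal swabs faces this risk in transit, but lasts for days when collected into proteinase K, probably because RNA-degrading enzymes are destroyed.

Here the fluid is digestive juice, whose proteases probably reach LAT4 as scraping breaks the cells. Degraded transporter could then be misread as low expression.

Mouse scrapings can leave LAT4 unblottable, while villi isolated more slowly give usable protein, with phosphorylation changes still measurable. I would test whether this holds for piglets. At 0–4°C, with protease and phosphatase inhibitors from collection onward, I would wipe fresh tissue and wash it three times in calcium- and magnesium-free PBS. After 30 minutes in 2 mM EDTA, I would shake villi into fresh PBS and blot their membranes beside those from adjacent scrapings, looking for a restored full-length band.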